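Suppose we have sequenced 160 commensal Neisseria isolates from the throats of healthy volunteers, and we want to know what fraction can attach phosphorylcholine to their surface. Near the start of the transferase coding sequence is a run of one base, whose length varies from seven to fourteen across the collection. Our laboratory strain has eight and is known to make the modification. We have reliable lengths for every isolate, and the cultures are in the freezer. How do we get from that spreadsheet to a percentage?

You will be tempted to count eight, eleven and fourteen as ON, because they share a reading frame. But remember that the ribosome translates the run too. Three more bases put one more amino acid into the enzyme, and even an extra glycine among other glycines can abolish detectable activity. Your overcount could be as large as the whole share of isolates with eleven or fourteen.

So make two columns, one for frame and one for function. Take the proven length, eight, and subtract it from each observed length. If the difference is zero and the gene is otherwise identical, predict ON. If the difference is not divisible by three, predict OFF. A very late frameshift might spare the enzyme, but ours is early. If the difference is a nonzero multiple of three, write "in frame, function unresolved" and keep that isolate out of the ON count. That is the decision that changes your answer. Should your software demand ones and zeros, leave the value missing.

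With A isolates ON and U unresolved, you can report today that the predicted active fraction lies between A/160 and (A + U)/160.

To narrow that range, thaw several independent isolates of each unresolved length and assay the modification beside active and frameshifted controls. Measure the run again in those very cultures, since it can slip during growth. Consistent product makes that length ON, and consistently undetectable product makes it OFF. Before believing a negative, check that the molecule receiving the modification is present, because it may switch independently. If it is a protein, use denatured samples or mass spectrometry, as nearby sugars can hide the target from antibodies on whole cells. If isolates sharing an allele disagree, look at other pathway genes.

The evidence for this sensitivity comes from just one enzyme, and the mechanism is unknown. Your longer alleles may work perfectly well, and the assay will tell you.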